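When mouth-lining cells release an inflammatory signal after receiving a product extracted in artificial saliva, it is easy to blame the product. Yet blank saliva can raise that signal strongly, for unknown reasons, imitating or concealing whatever the product does.

Similarly, bare rough plastic removes bacteria from water, probably by adhesion. A light-activated disinfectant coating, which captures few cells, looks weaker than it is when that loss is subtracted. Both comparisons mislead because the blank produces the outcome being measured.

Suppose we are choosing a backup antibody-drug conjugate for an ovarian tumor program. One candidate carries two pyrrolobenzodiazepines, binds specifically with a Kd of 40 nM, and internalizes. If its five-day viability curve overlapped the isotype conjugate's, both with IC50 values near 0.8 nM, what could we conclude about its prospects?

The isotype corresponds to the saliva and the plastic: it kills without targeting, probably through pinocytosis or released drug. At 0.8 nM our candidate occupies only 0.8/(0.8 + 40), or 2%, of its target, so the overlap could conceal a useful drug. Unlike the plastic's stickiness, this background belongs to the candidate too, and changing the subtraction won't help.

A moderate binder that ties with isotype in culture can still outperform tight binders in animals. Advance it on its specific binding and internalization. Compare it with its rivals and the isotype in xenografts, at equal molar doses and drug loading, reducing doses threefold until they diverge. Track blood levels for at least three weeks and regrowth for six to seven before choosing.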